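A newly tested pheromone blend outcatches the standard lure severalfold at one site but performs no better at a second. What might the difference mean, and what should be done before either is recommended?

My best bet is that the two populations differ in pheromone response, but one trial at each site cannot establish that. These are the explanations I'd consider:

1. The sites hold different pheromone races or cryptic species. Even an established regional lure can be a poor match for what some local populations emit. Check genitalia and barcodes from each treatment, since the extra catch could be a lookalike, then compare female blends with both lures if the difference persists.
2. The second trial could not detect a difference. Low catches, saturated liners or traps placed too close can all hide one, so inspect the raw counts and confidence intervals.
3. The lures or conditions differed. Batch, age, temperature and background plant odours can change performance, so use one batch and measure release rates at both sites.

Before recommending either, repeat the comparison at both sites and several others, ideally over two seasons. Use both lures and a blank in at least five randomised blocks, with traps 20 to 30 m apart and positions rotated weekly. Analyse the counts with a negative binomial mixed model, testing the interaction between lure and site directly.

If the pattern holds, recommend by region, or adopt the new blend throughout if it is never worse and is equally selective and affordable. Keep the standard until then, and recalibrate any action thresholds before switching, because higher catches could trigger unnecessary sprays.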